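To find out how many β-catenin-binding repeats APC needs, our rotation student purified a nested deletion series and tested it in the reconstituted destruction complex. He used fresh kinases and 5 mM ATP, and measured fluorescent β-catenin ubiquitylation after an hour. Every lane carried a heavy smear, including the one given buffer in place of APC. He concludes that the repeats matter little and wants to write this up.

The buffer lane undermines his conclusion: AXIN1 with unrestrained kinases does so much alone that APC differences are compressed. He should rerun every tube, references included, with about 5 µM CHIR-99021 added before the ATP, and stop at 30 minutes. This only partly inhibits GSK3 and hits the APC-free reaction hardest, opening a gap of roughly sixfold. The best dose may vary, so he should first titrate with and without wild type. He can then express each construct's gain in poly-ubiquitylated fraction over buffer relative to the wild-type gain.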